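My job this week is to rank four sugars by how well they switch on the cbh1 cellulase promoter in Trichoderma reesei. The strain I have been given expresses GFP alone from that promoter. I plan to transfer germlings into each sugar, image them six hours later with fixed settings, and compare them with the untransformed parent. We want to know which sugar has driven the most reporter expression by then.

Most people would simply compare background-corrected brightness, and I think that is right. I would hesitate if the glow stood for a tagged transcription factor, since GFP can keep shining after separation from its partner. Then I would want a time-matched anti-GFP blot, with any fragments confirmed by denaturing lysis. But this strain makes GFP by itself. There is no fusion to break, and accumulated free GFP is exactly what I mean to measure. I'll subtract the parent's autofluorescence, average over replicate cultures and rank the sugars by fluorescence.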